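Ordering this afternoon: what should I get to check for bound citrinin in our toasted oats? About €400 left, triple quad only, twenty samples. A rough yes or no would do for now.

Buy digestive enzymes and soluble starch. Digesting starch-bound citrinin gives a decarboxylated glucose conjugate (m/z 369), which your usual transitions would miss. Assuming you already have citrinin standard and solvents, I'd budget as follows, but check prices:

1. Allow about €150 for heat-stable alpha-amylase and amyloglucosidase, to break down starch.
2. Allow about €130 for a small pack of Pronase, to break down protein.
3. Keep the rest for starch, delivery and buffers.

For a positive control, dry 200 µg citrinin onto 100 mg moistened starch, heat at 140 °C for an hour and digest as below. Skip methyl glucoside, the usual stand-in, which may give no detectable conjugates. Use the digest to tune 369.2 to 207.1 and a second transition in positive mode.

Extract 1 g of milled oats until the washes are free of citrinin, dry off the solvent and split the residue. Treat half at pH 5 with amylase (95 °C, 30 minutes), then amyloglucosidase (55 °C, overnight). Take an aliquot, then continue with Pronase at pH 7.5 and 37 °C overnight. Incubate the other half without enzymes. Add four volumes of acetonitrile, centrifuge, dilute with water and monitor the conjugate, citrinin and decarboxycitrinin (m/z 207). Include an enzyme blank and a spiked digest to check survival and suppression, and try your three most contaminated samples first.

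A 369 peak that rises with digestion and matches the control is a tentative yes. Extra citrinin may just have been trapped. No peak means only not detected, since natural levels may be too low and protein adducts would be missed. Freeze the leftover digests in case you get high-resolution time later.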